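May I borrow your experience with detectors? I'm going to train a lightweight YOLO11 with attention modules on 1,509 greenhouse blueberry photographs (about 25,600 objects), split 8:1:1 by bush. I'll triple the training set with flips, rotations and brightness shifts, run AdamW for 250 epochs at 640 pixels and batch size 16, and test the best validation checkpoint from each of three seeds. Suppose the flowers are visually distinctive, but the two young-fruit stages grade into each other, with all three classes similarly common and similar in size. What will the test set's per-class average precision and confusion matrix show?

I'll begin with what the detector has to tell apart. The classes are similar in frequency and size, so neither rarity nor resolution obviously singles one out. That leaves appearance. Flowers have their own shape and colour, whereas the two young-fruit stages are a continuum cut by an annotator's judgement. A borderline fruit can be boxed perfectly and still get the other label, costing one class a missed object and the other a false positive.

I do wonder whether 250 epochs on about 1,200 original photographs will lead to memorisation, since flips and brightness shifts add no new bushes. Some overfitting is plausible. But those photographs hold roughly 20,000 objects, the network is small, and choosing the best validation checkpoint guards against late deterioration. Splitting by bush also keeps memorised plants from flattering the test score. To change the ranking, overfitting would have to hurt the distinctive flowers much more than the ambiguous fruit, and I see no reason for that.

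Could the test set be too small to show the pattern? I estimate about 2,560 objects, or roughly 850 per class, although they are clustered within bushes. That could easily swap two classes a point or two apart, but is unlikely to hide systematic confusion between neighbouring stages.

So I expect flowers to have the highest average precision, with both young-fruit stages lower and their order uncertain. The largest between-class entries in the confusion matrix should be those two stages mistaken for each other, in both directions though not necessarily equally, with little confusion between flowers and fruit. The background row and column will also hold misses and false detections, probably more for green fruit among leaves, and their size will depend on the confidence threshold. All three seeds should show this broad pattern, and scoring the two stages as one class should recover much of the gap.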